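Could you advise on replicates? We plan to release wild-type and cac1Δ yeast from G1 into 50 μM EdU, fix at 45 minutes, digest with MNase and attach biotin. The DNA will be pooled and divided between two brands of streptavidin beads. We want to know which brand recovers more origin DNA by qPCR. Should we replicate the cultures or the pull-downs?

Your label enters living cells, so I first asked whether it could change the thing being measured. That happens when arabinose, used to switch on fluorescence in Pseudomonas, reduces the bacteria's protein secretion for unknown reasons. Likewise, an EdU dose that suits wild type can trigger the checkpoint and badly hinder S phase in cac1Δ. Comparing their chromatin maturation would call for a heavy-to-light isotope shift and CsCl gradients in both.

To mislead you, though, the disturbance must bear on your question. Both brands receive the same pool. The mutant may contribute less labelled DNA, but it does so equally for each.

Keep the EdU and replicate the pull-downs. Start with four equal aliquots per brand, process them side by side, and compare recovery as a fraction of input.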